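When does a real difference fail to show? In the fungus Trichoderma reesei, variants that secrete extra enzyme can resemble their parent as young germlings. Sorting cells prepared after about three days of induction can recover them, probably because the altered processes limit output only during heavy secretion.

Likewise, human cells depleted of the export protein SEC23A deliver small amounts of cargo almost normally, but fall behind with large amounts. A related protein probably covers light traffic. In each case, detection depends on the state in which the system is examined.

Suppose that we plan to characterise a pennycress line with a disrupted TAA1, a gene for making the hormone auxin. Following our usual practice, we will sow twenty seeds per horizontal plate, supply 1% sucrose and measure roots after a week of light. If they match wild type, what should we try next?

Only one easy regime will have been sampled, and a partial loss often goes unnoticed until circumstances make it limiting. The week on flat agar could be our germling stage or lightly loaded cell, making a useful mutant seem worthless.

Here, however, there is no known load to increase. The lead comes from Arabidopsis, where, for unknown reasons, vertical plates kept dark for three days and continuously lit for four make the mild taa1 mutant wei8 show poor gravitropism and degenerating root meristems. That evidence is thin, and pennycress may differ. Try the schedule before breeding double mutants, with Arabidopsis wild type and wei8 as controls. Measure how directly the roots descend and inspect their tips. If the controls separate and pennycress does not, vary orientation and lighting for that species.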